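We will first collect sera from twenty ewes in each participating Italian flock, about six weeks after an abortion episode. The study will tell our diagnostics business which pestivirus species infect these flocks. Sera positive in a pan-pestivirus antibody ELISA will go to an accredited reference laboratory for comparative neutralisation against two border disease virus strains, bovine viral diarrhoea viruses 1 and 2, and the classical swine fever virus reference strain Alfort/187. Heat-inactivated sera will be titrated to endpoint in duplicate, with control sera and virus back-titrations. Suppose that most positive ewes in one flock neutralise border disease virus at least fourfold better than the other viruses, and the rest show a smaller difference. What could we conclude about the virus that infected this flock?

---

Six weeks is generally long enough for neutralising antibodies to develop, so early sampling does not worry me, although antibodies persist and cannot date infection to the abortions. Could the fourfold difference be noise? It is two doubling dilutions, and with duplicates, back-titrations and agreement across most ewes, I accept it as real. Do the smaller differences imply a second virus? Not necessarily, since animals vary in antibody breadth, and titres near a cutoff will fall on both sides.

What does the highest titre identify, though? Pestiviruses share neutralising epitopes, so sera react best with whichever panel member most resembles the infecting virus. There can be a clear winner even when the true species is absent. Is that a practical concern here? Italian small ruminants harbour Tunisian sheep-like pestivirus and a distinct ovine pestivirus, both close relatives of classical swine fever virus, and neither is on the panel.

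Wouldn't Alfort/187 flag those? It might, but it is a single strain, and neutralisation depends mainly on particular E2 surface epitopes rather than overall relatedness. Antibodies to an omitted virus could recognise Alfort/187 poorly and one of the two border disease strains better. A serum with a titre of 2,048 against its own virus might give 256 against border disease virus and 64 against the others, passing the fourfold rule under the wrong name. Testing more ewes infected by that virus would only repeat the error.

We could conclude that the flock was exposed to a pestivirus antigenically closer to the border disease strains than to the others tested. Border disease virus is plausible, but I am sure these titres alone leave a real risk of naming the wrong species. Before naming one, I would seek viral RNA in any retained fetal tissue or persistently infected lambs by broad pestivirus RT-PCR and sequence it. Without that, the result should read “border disease-like antibodies, infecting species unconfirmed.”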